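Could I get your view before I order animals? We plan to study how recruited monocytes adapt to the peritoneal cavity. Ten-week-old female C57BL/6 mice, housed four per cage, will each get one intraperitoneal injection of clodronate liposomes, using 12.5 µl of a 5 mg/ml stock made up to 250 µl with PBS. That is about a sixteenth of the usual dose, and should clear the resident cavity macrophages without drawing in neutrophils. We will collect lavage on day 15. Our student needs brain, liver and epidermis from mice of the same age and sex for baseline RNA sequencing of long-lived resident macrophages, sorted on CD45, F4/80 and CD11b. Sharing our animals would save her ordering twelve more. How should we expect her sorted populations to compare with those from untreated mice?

It's tempting to expect untreated profiles, because the dose is small and local. We're giving 12.5 µl × 5 µg/µl = 62.5 µg, but choosing that dose for the cavity doesn't guarantee that it stays there, so we should follow where any escaping liposomes would go.

We can be fairly relaxed about the brain, since liposomes don't cross an intact blood-brain barrier. The epidermis has no vessels, so Langerhans cells should also be out of reach. Indirect inflammatory effects are conceivable, but a mild stimulus followed by fifteen days of recovery makes large ones unlikely.

The liver is different. Peritoneal fluid drains through the diaphragmatic lymphatics into blood, and Kupffer cells sit in the sinusoids capturing just such particles. Cavity macrophages might absorb most of our dose, but nothing here establishes that they take it all. An absence of neutrophils in the cavity wouldn't answer that either.

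Would fifteen days repair any loss? It could restore the numbers, but partly with monocyte-derived cells, which acquire much of the Kupffer programme quickly while remaining distinct for weeks or longer, notably in lacking Tim4. CD45, F4/80 and CD11b wouldn't reliably separate them from the original residents. We could therefore see a normal-looking sort and still sequence recent recruits as her long-lived baseline. Adding Tim4 would help, although survivors that had proliferated might also differ.

We should expect microglia and Langerhans cells to be close to untreated, with reasonable confidence, while the liver population may be partly replaced, to an extent we can't predict at this dose. So let's share brain and epidermis, recording the treatment, and order untreated mice for her liver samples. If she needs all three tissues from the same animals, she should keep her order of twelve.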